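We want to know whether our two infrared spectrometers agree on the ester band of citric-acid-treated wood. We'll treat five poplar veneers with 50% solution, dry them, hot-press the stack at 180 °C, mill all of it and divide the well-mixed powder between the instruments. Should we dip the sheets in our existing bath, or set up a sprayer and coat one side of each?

Dipping brings treated surfaces together at every interface, which would concern me if you were making a board. Poplar bonded with citric acid alone delaminates severely when equally coated faces meet, for unknown reasons, so panels are made with one treated face against a bare one.

For that to mislead you, though, your answer would have to depend on the joints holding. Your stack may well come apart, but it is going into a mill. Even if dipping changes the size of the ester band, both instruments will receive the same material, so it can't create a disagreement between them.

Use the bath. Dip, dry and press as planned, mix the powder thoroughly, and compare replicate portions on each spectrometer with matched preparation and settings.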